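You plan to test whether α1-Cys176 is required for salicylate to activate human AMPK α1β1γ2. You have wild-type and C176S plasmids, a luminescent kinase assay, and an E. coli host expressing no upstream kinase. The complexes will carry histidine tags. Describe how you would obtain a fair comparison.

Model answer. The test rests on one mutation being selective. Since functions share structure, a mutation can remove several and overstate the need for one. For instance, ATG2A mutants described as unable to transfer lipids may also fail to hold membranes together. Here, an unnoticed loss of phosphorylation could make the thiol seem essential for drug action.

In bacterial α1β1γ1, C176S eliminates wild-type's roughly 60% autophosphorylation of β1-Ser108, which stabilises the salicylate pocket, although the enzyme remains activatable. The γ2 complex may do the same, so I would blot both untreated proteins for pSer108 and total β1. If they differed, I would treat both with CaMKK2 and MgATP until Thr172 and Ser108 plateaued, confirm matching occupancy, and then compare responses to 10 mM salicylate.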